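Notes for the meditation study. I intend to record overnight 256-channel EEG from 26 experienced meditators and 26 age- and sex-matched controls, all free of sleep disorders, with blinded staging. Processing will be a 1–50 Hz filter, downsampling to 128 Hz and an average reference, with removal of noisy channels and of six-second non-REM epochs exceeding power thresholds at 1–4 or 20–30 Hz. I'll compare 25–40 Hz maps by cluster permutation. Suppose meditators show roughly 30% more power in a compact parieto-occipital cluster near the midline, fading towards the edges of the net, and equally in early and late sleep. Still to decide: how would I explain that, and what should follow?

Scalp power at 25–40 Hz is small, so muscle activity deserves consideration first. A modest difference in neck tone could produce a 30% change, and rejecting epochs with high 20–30 Hz power would remove bursts while leaving steady activity. However, neck and jaw signals are strongest at the lower and lateral edges of a 256-channel net. To explain this result, they would have to peak away from the muscles and weaken towards them. Average referencing spreads an offset across channels but would not readily create such a compact focus, so muscle is an unlikely source.

Eye movements are the second candidate, because saccadic spike potentials can project to parietal electrodes. They should also produce a strong difference around the eyes, however, and saccades are scarce in non-REM sleep. Stability across the night further argues against residual wakefulness around sleep onset or contamination from the longer REM periods towards morning.

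The remaining risk lies in attributing the difference to practice. People who meditate for years may differ beforehand, or in other habits, and matching for age and sex cannot remove that possibility. This limits the causal claim without undermining the measurement.

The likeliest explanation is a real, regionally specific increase in cortical gamma activity during non-REM sleep in meditators. Its persistence from early to late sleep suggests a stable trait that depends little on sleep pressure. Lasting plasticity in posterior networks used in attention and imagery is a reasonable hypothesis, although the scalp map establishes neither the exact source nor greater awareness during sleep. The next steps are to relate cluster power to lifetime practice, estimate its sources, and inspect the spectrum and edge channels as supporting checks. A longitudinal training study with an active control would then test whether meditation causes the difference.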